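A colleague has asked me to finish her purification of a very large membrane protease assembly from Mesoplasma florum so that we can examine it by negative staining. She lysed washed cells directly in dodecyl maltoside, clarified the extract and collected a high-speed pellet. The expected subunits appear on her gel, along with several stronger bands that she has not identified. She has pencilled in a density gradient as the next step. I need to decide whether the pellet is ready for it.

Mesoplasma is a mollicute, so it makes no peptidoglycan. That settles my main question about a crowded pellet from a bacterial detergent extract.

With a walled, Gram-negative organism, I would wonder whether wall fragments were tying OmpA-like proteins into particles big enough to accompany the target. This can apparently happen even after intact cells have been treated with lysozyme. If the strong bands proved to be wall-binding proteins, I would incubate the resuspended pellet with lysozyme and EDTA at 37 °C and spin it down again before any gradient.

These cells have no such fragments, and lysozyme would have nothing to cut. Warming the sample would only risk proteolysis, so her plan stands.

I will resuspend the pellet gently in cold detergent buffer, run the gradient, and exchange the fractions into a buffer suitable for grids. SDS-PAGE and negative staining will show where the assembly went. I will also send the major bands for mass spectrometry, since a contaminant can run at the same size as a subunit.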